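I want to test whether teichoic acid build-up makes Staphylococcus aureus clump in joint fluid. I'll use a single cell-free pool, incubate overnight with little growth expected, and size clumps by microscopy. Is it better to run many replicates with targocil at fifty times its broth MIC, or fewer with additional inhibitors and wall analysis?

Donor variation is the usual objection, but your single pool deals with that. What remains is an assumption that susceptibility in an artificial environment survives the move to a natural one. Often it doesn't. Wheat that falls to bunt fungus indoors can resist it in the field, probably because artificial chilling compromises its defences.

If your bacteria likewise withstand targocil better in joint fluid, persistent clumping would wrongly exonerate teichoic acid, however many replicates you ran. I can only suspect this for your fluid. In serum, though, non-growing cells keep elevated D-alanylated polymer under 128 µg/ml targocil, an export inhibitor, yet stay at baseline when the first enzyme, TarO, is inhibited. The reason is unknown.

Choose fewer replicates. Compare targocil with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, separately, and check viability. Assay polymer and D-alanine per cell. A successful block should match broth controls on both.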